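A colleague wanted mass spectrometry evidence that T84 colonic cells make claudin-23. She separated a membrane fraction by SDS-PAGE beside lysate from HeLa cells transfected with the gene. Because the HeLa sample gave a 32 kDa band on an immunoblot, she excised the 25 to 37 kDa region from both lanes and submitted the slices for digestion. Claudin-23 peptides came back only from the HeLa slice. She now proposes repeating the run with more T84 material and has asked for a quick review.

More material is unlikely to help if the protein is in the part of the gel she discarded. Claudins assemble with one another, and some assemblies survive SDS. Native claudin-23 in T84 cells can migrate near 130 kDa even though the transfected HeLa product runs at 32 kDa. Her control shows that the instrument detects the peptides, but it cannot tell her where to cut the T84 lane.

She should first locate the protein. She needs equally differentiated T84 cultures carrying a non-silencing control or one of two independent knockdowns, with depletion checked by junctional staining. She should resolve roughly 15 to 250 kDa, blot the uncut membrane, and note which bands weaken with both knockdowns. Using identical lysis, reduction and heating, she can then slice entire lanes of a parallel gel and look for claudin-23 peptides that decline with depletion.

The 130 kDa position rests on limited evidence, so no slice should be skipped. Peptides found there would be consistent with an SDS-stable oligomer, without establishing its composition. Her present result does not show that the protein is absent.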